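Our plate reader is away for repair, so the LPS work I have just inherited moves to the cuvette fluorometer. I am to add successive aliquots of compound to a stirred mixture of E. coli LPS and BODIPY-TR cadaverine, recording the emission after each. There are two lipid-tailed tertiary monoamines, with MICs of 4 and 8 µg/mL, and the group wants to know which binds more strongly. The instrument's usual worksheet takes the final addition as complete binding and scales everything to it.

I cannot assume that my last addition will give the highest signal. Amines like these can free much of the probe at a quarter of the MIC and then lose fluorescence from around twice the MIC. Dividing by a depressed endpoint would inflate the earlier readings by a different factor for each compound. The likely cause is dye crowding into mixed amine–LPS micelles, which could happen in a cuvette as readily as in a well.

First I will scout each compound up to four times its MIC, with LPS present, to see where the trace turns. The expected window has thin support and the mechanism has not been tested directly, so I need my own check. A clear solution, a normal trace without LPS, or a dose below the pure amine's critical micelle concentration would not settle it.

For the main runs, I will keep the scout's LPS, probe, buffer and timing. My starting cumulative concentrations will be 0.5, 1, 2 and 4 µg/mL for the more potent amine and 1, 2, 4 and 8 µg/mL for the other. I will keep the aliquots small and repeat each run in fresh cuvettes.

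A parallel cuvette of LPS and probe, given equal volumes of solvent, will supply F0. Another with 60 µg/mL colistin, at matching dilution, will supply Fref. Each reading F then becomes 100 × (F − F0)/(Fref − F0). Colistin only sets the scale, since it lacks the downturn and cannot vouch for my range.

If an addition lowers the response beyond replicate error, I will record it as suspected quenching and omit it from fitting. I will not call the peak saturation. An early peak means lower doses, while a small, still rising response means further doublings. Finally, I will compare the amines at the same molar concentrations, using only the ascending parts of their traces.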